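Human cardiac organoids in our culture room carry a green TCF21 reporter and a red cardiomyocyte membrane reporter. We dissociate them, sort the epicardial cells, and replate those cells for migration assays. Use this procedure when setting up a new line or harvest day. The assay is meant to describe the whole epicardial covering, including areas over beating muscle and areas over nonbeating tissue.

1. Measure red fluorescence in all live green singlets against unlabeled and one-color organoids, so that background is defined.
2. Before excluding anything red, examine individual confocal slices of intact organoids at high sensitivity. Tally faintly red epicardial cells over muscle and elsewhere. If they cluster in one area, the usual red-negative gate will deplete that area while still giving excellent epicardial marker results.
3. Retain those cells if imaging identifies them as epicardium, either pooled or plated separately, because the assay must represent them too. If the covering lacks red signal, gate strictly.
4. Compare their frequency at the sorter with your tally, and check that sarcomeric transcripts are low relative to red-only cells, since true doublets remain possible.
5. Record the gate and the double-positive percentage with each assay, because a changed mixture of cells could look like changed migration.

This precaution comes from limited evidence in zebrafish larvae, where part of the ventricular epicardium weakly displays a myocardial reporter. Step 2 tells you whether it applies to organoids.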